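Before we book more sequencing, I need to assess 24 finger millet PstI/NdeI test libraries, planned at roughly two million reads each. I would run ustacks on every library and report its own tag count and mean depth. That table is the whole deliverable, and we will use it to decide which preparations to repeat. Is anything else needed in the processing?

When deep GBS libraries lose shared tags in Stacks, as some finger millet PstI/NdeI libraries do, the loss comes as cstacks merges loci across samples. That is why a shared reference is better built by passing pooled consensus sequences through ustacks again and then collapsing near-identical tags. Your table describes each library by itself. Nothing is merged across samples and no reads are aligned to a tag reference, so neither step applies.

Demultiplex and quality-filter the reads, trim them to one length, and run ustacks with identical settings on all 24 libraries. Record retained reads, tag count and mean depth for each. Tag count depends on sequencing effort, so compare libraries with similar read numbers, or subsample them to a common number. A library that is merely short of reads may only need more sequencing.

Use the single ustacks run you proposed, and repeat the preparations whose tag counts or depths are clearly out of line for their read numbers.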